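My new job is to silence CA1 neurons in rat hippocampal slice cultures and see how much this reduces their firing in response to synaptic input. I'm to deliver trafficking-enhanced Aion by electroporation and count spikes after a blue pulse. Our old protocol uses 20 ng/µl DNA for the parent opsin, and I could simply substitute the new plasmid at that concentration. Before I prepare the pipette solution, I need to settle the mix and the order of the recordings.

I'll use 5 ng/µl and record evoked firing before the first blue pulse. In electroporated CA1 neurons in these cultures, enhanced Aion at that concentration silences about as well as the parent opsin at 20 ng/µl, so I have no need to copy the old dose.

There is also a reason to avoid excess. In Drosophila larvae, strong expression of the enhanced opsin impairs nociceptive behaviour before it is activated, while weaker expression is enough for inhibition by light. That finding depends on a lone behavioural measure in two interneurons. Whether rat neurons suffer a comparable defect is an open question, so I'll treat their starting state as something to measure.

If I counted spikes only after illumination, a cell that was already firing poorly would look successfully silenced. I'll shield the cultures from activating light and compare initial responses with those of neurons electroporated with the same mix minus Aion. If Aion cells start lower, I'll try less DNA first. If they match, I'll keep 5 ng/µl and measure silencing against each cell's own baseline.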